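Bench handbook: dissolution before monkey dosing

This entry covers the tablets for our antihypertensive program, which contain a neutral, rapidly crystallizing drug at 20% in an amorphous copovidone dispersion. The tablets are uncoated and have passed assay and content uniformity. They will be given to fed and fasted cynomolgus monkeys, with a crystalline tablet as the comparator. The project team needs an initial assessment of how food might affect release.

The carrier is copovidone, a neutral polymer that dissolves regardless of intestinal pH, so the standard media are appropriate. Extra fed media at pH 5.0–5.5 matter for enteric carriers such as HPMCAS-HF, which can release well at 5.8 yet stay undissolved in a more acidic fed monkey intestine while the drug crystallizes. These tablets have no such threshold.

1. Prepare FaSSIF and FeSSIF-V2 at their usual pH. One fed medium suffices because neither drug nor carrier ionizes across this range.
2. Measure crystalline solubility in both, since bile salts and lipids change the baseline for judging supersaturation.
3. Run both tablet types in triplicate, loading at least twice that solubility so that any advantage of the dispersion can show.
4. Stir at 75 rpm for about five hours, because faster paddles can disguise gelling.
5. Compare the fed and fasted curves as usual. Sustained supersaturation in both supports a low risk that food will impair release.
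6. Proceed to the planned animal dosing, which captures effects such as slower stomach emptying that a vessel cannot reproduce.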